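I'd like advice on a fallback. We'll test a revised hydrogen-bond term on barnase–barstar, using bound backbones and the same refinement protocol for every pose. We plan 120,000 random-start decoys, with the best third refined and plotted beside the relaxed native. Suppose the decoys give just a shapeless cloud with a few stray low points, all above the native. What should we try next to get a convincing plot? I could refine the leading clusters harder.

Unequal refinement is the first thing most reviewers would suspect, but your shared protocol takes care of it.

The starting positions are less even. You put the reference at its destination and leave everything else to arrive by accident. When each attempt can travel only a short way, most deep minima receive few visitors or none, and the reference looks better than it deserves.

Your cloud would fit that picture, since isolated low points suggest undersampling. Refinement only draws in poses from about 3–4 Å interface RMSD, so a funnel deeper than the native's could be missing altogether, and you might endorse a defective term. Working harder on the leading clusters can't reveal a basin that none of them is near.

Change the stage before refinement to rigid-body replica exchange, which lets poses escape at high temperature and settle at low temperature. Pilot three levels, with the coldest mostly bound, the hottest mostly unbound and about a quarter of swaps accepted. Penalise centre separations beyond the two partners' maximum radii plus 8 Å. Run four randomly started simulations of five million steps, two with the contact reward capped at −10, saving every 1,000 steps. Refine everything except the hottest level and poses with interchain scores above +10. A convincing plot should show densely populated funnels that recur between runs. If a wrong one is clearly deeper than the native, the function fails, and if the runs disagree without exposing one, call the test inconclusive.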